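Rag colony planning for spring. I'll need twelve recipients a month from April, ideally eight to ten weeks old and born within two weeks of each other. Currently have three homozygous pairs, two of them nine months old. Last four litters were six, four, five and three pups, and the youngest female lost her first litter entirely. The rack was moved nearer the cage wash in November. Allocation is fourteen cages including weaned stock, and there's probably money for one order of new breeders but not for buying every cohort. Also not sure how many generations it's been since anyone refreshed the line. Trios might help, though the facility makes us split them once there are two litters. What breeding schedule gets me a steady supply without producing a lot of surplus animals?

I'd replace the breeders and mate in monthly batches.

1. Order eight young females and two or three males, which also refreshes the line. Retire the old pairs once these produce.
2. Move the rack away from the cage wash and add nesting material.
3. Alternate two groups of four females, mating one group as trios for ten days each month. Separate pregnant females before birth.
4. Start twelve weeks before use, meaning early January for April. Expect about three litters and twelve to fifteen weanlings.
5. Allow seven cages for breeders and seven for stock, housing resting females together. Replace breeders at seven or eight months from spare pups.

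This assumes you use both sexes, with female or sex-matched donors. Twelve of one sex would need more cages or purchased top-ups.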